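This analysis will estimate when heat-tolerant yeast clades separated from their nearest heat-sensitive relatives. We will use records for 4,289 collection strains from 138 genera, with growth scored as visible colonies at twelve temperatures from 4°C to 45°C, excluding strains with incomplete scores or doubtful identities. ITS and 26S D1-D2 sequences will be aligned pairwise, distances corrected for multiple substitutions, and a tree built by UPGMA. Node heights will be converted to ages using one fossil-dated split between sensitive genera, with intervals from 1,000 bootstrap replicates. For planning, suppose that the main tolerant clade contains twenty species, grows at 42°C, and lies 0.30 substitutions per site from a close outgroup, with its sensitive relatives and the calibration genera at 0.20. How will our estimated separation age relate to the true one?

Let's draw the outgroup first. The tolerant clade and its sensitive relatives have had equal time to diverge from it, yet they sit at 0.30 and 0.20. The tolerant lineage has therefore gained an extra 0.10 substitutions per site since they separated. UPGMA assumes one clock, and our fossil calibrates the slower one, so we will read that extra change as extra time.

How much does that matter? If we call the sensitive branch length since the split h, the distance between the groups is 2h + 0.10, and UPGMA puts their node at h + 0.05. If the outgroup also evolves at the slow rate, h is at most about 0.10. At h = 0.05 we double the age, and at 0.025 we triple it.

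Could UPGMA also misgroup the species? Twenty close relatives sharing a long stem should still cluster, so the tolerant group itself is unlikely to be an artefact. Its attachment can move, though. Once h exceeds about 0.05, the sensitive relatives join the outgroup first, leaving the tolerant clade on a spuriously deep branch.

Our estimate will be too old, by roughly half or more, and severalfold if the split is recent. Bootstrap intervals will surround the inflated age because the replicates share the rate bias. We should build an outgroup-rooted likelihood tree from a multiple alignment and date it with a relaxed or local clock that gives the tolerant lineage its own rate.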